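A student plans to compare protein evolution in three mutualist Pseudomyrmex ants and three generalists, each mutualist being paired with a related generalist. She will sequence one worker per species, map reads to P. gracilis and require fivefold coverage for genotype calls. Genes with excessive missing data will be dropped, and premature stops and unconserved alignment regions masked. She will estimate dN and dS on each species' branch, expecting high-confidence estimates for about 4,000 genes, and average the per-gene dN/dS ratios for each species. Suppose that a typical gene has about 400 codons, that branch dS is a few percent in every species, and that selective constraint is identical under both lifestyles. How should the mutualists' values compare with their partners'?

Let's start with what we are averaging. A 400-codon gene has roughly 300 synonymous sites, so a dS of 3% gives us about nine synonymous changes. Dividing by such a noisy count inflates the mean ratio, here by roughly 10 to 15%. Does that cancel? It would not if one partner had a much shorter branch, with only one or two changes per gene. But every branch has a dS of a few percent, so the inflation is similar. Even 3% against 4% leaves us only about a 4% discrepancy, with no stated reason for it to follow lifestyle.

Next, we are mapping everything to one species, with a modest coverage threshold. Miscalls push dN/dS upward, but a rough error rate of one per 10,000 sites adds only about 2% to a dN of 0.005. Related partners should also generally lie at similar distances from the reference, so their mapping losses should be comparable.

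We should therefore expect mutualists and their partners to have about the same mean dN/dS, both slightly inflated, with small differences in no consistent direction. Using the same genes throughout, handling zero-dS genes consistently, and checking the ratio of summed dN to summed dS will confirm that.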